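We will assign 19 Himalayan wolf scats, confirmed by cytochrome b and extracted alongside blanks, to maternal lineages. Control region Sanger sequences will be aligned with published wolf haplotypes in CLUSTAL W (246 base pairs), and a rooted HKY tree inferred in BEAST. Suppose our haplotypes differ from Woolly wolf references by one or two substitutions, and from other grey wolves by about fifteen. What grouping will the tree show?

The mitochondrial DNA in these scats begins in shed gut cells, which die and leave it exposed to nucleases, bacteria, moisture and sunlight. It breaks into shorter pieces, and some cytosines deaminate and are later read as thymines. Cold, dry conditions slow this decay, and a 246 base pair target present in many copies per cell has a good chance of surviving. Direct Sanger sequencing reads the consensus of the amplified molecules, so scattered damage usually disappears. A very poor extract might acquire a false substitution or two, enough to invent a haplotype, but erasing the affinity seen here would take many changes at precisely the diagnostic sites.

During extraction and PCR, the target also keeps company with prey DNA, possible contaminants and nuclear copies of mitochondrial sequence. The cytochrome b identification and blanks, if clean, make a wrong source unlikely. Nuclear copies are heavily outnumbered and would tend to give mixed traces or oddly divergent sequences, rather than close matches to known mitochondrial haplotypes.

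The remaining limitation is the short alignment. One or two substitutions amount to 0.4 to 0.8% divergence, against about 6% for fifteen. Repeated changes at fast-evolving sites and the choice of root or clock could disturb the deep branching order, but the contrast is too large for alignment details or the HKY model to plausibly change the nearest relatives.

The tree should therefore group the scat haplotypes with the Woolly wolf references in a distinct Himalayan/Tibetan maternal clade, probably well supported and separate from the other grey wolves. It will most likely lie sister to those wolves, although that placement is less secure and relationships within the clade will be poorly resolved. This assigns maternal lineage, without establishing species rank or excluding nuclear admixture.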